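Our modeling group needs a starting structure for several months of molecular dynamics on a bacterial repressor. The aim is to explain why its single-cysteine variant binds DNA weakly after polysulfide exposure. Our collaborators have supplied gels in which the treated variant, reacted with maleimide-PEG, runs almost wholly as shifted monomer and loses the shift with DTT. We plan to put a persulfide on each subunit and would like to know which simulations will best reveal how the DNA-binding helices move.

The choice of simulation depends on whether the subunits are covalently joined, because classical dynamics keeps whatever bonds you supply. Work backward from the gel to see whether it settles that.

The DNA encountered unlabeled protein, whereas the gel shows protein after a further reaction. Free persulfides give monomers with DTT-removable PEG. Subunits linked by a sulfur bridge can give the same product when labeling breaks the link. Thus,

reversibly shifted subunits = labeled free persulfides or longer chains + subunits labeled upon bridge cleavage.

Even when the total approaches all the protein, the first term can be zero. You could spend months simulating two separate side chains where the real protein has a tether. An unlabeled aliquot supplies the missing information, since SDS separates noncovalent partners while leaving covalent dimers together.

Ask your collaborators for the following.

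1. They should treat the variant exactly as for the DNA assay. Otherwise, reasonable starting conditions are 20 µM protein, pH 8 and 0.5 mM polysulfide for 15 minutes at 30 °C. They should include reduced (1 mM DTT) and oxidized (5 mM CuCl₂) samples, along with wild-type and cysteine-free proteins.
2. Each sample should supply three neighboring, unboiled lanes on a non-reducing SDS gel, containing no label, 1–5 mM maleimide-PEG, and label followed by excess DTT.
3. The first lane gives the tethered fraction, X = dimer intensity/(dimer intensity + monomer intensity). The oxidized sample cannot stand in for it, as disulfides tolerate labeling.
4. Intact spectra with and without iodoacetamide should span both monomer and dimer masses. Each sulfur contributes 32 Da and each alkylation 57 Da, so a captured persulfide appears at +89 Da.

If X is near zero and the masses agree, build your persulfide model. If X is near one and labeling converts the dimer to PEGylated monomer, build an intersubunit sulfur bridge. For a mixture, simulate both, and compare each with the reduced protein.

Such bridge structures are inferred from little evidence, so try several sulfur counts unless the masses fix one. Assign the wild type separately, because its cysteines may bridge within a subunit.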